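An ant collected at just one site gets a tiny dot for its range. Because rarity maps give the greatest weight to the smallest ranges, places full of poorly recorded species light up as hotspots, however widespread those species really are.

Microscopists face something similar. At very high resolution, a scarce protein appears as scattered specks, and this noise probably weakens its correlation with a membrane marker. More protein can then resemble closer association. Each score moves with something it was never meant to measure.

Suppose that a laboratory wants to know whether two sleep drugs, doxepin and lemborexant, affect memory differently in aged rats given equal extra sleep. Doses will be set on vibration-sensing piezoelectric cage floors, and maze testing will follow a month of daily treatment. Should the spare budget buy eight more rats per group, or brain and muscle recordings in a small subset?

Here, too, the groups may differ in a side trait that feeds the score, making one look better than it is. The floor counts motionless, evenly breathing animals as asleep. Calm wakefulness could inflate sleep as sparse records inflate rarity, and a real benefit of sleeping longer would be credited to something else.

Choose the recordings, since more animals cannot shrink a bias. In mice, piezo scoring exaggerates sleep especially under doxepin, probably through sedation. In rats, that is a suspicion to test. Record EEG and muscle activity under vehicle and each drug, at the intended doses and hour, and compare total and non-REM sleep. Until those agree closely, equal floor readings cannot exclude sleep duration as the explanation.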